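Remove the reverse transcriptase from a prime editor and it can only nick DNA. Yet aim it at a reporter gene and protein output can still fall, by an unknown route. Compare a working editor only with an untargeted one, and you count that fall as editing.

Likewise, give a bacterial sugar-metabolism mutant its missing gene under an arabinose switch, and sensitivity to bacterial viruses may return. Arabinose can do this without the gene, though no one knows how. In each case, the comparison removes the procedure along with its intended effect.

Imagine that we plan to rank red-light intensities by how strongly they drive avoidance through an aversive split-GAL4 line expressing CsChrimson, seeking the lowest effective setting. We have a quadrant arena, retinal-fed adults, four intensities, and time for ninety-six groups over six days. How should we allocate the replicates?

Spending them all on that line leaves the procedure itself unmeasured, and replication cannot average away something present in every trial. Illumination stands where targeting and arabinose stood, and activation where the edit and the gene stood. If light attracts these flies, modest avoidance will read as zero and we'll choose too bright a setting.

Though the evidence is limited and the reason unknown, empty split-GAL4 flies with the effector can show just this attraction, even where empty conventional GAL4 flies show none. So give half the slots to both empty hemidrivers crossed to the same effector stock, identically reared and fed. Interleave two groups per genotype per intensity daily, making twelve each. At every intensity, estimate avoidance as experimental mean minus control mean, counting groups as replicates and including both variances.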